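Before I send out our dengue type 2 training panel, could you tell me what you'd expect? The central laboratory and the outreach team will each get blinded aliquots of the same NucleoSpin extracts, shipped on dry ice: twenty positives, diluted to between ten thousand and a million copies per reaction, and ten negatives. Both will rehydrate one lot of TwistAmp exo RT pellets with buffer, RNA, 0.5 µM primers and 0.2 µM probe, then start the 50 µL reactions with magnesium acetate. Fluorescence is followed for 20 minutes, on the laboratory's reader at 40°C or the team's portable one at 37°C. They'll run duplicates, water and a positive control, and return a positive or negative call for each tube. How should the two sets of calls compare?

The main difference between the sites is temperature. At 37°C, reverse transcription, amplification and probe cleavage may run somewhat more slowly, but all remain within their working range. With ten thousand to a million copies, signal should appear at roughly three to eight minutes. Losing a call would require the reaction to take more than twice as long, whereas three degrees will probably add only a minute or a few.

Magnesium acetate starts the chemistry as soon as it mixes in, including on the bench, so slow loading shifts apparent onset. The crowding agent also makes the mixture viscous, allowing local reagent depletion in unmixed tubes. This matters chiefly near the detection limit, well below these inputs. Thorough mixing and prompt loading, following the kit instructions, should suffice.

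The extracts and their shipping deserve a look too. Carbon dioxide from dry ice can enter tubes and acidify a weakly buffered eluate, but RNA tolerates mild acidity and the reaction buffer restores the pH. Tube walls can adsorb some RNA, and columns can leave traces of ethanol or guanidine, which dilution reduces further. Roughly a hundredfold loss of amplifiable template would be needed to threaten the weakest positives, far more than is likely in frozen aliquots.

The two sets of calls should agree, with twenty positive and ten negative samples at each site, concordant duplicates, flat water and a positive control that rises. The portable reader's curves may rise slightly later without changing the calls.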